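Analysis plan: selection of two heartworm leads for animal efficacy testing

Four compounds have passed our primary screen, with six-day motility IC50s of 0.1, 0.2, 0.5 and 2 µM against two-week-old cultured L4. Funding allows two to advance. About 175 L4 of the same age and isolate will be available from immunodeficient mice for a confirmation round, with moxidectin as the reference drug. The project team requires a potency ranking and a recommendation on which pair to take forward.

Concentration range. The ranking depends chiefly on dosing high enough. Cultured larvae remain motile but develop poorly, and their probable frailty can exaggerate potency. Host-reared larvae may need around a hundredfold more drug or beyond, so series centred on the screening values could leave four flat curves and nothing to rank. Each candidate will be tested at 1, 10, 30, 100, 300 and 1,000 times its cultured IC50, where soluble. Moxidectin, expected to act at tens of micromolar, will be tested at 0.3, 3, 10, 30, 60 and 100 µM. Each dose and each compound's vehicle control will receive five larvae.

Solubility. Before larvae are recovered, upper doses will be inspected for precipitation in complete medium. Larvae assigned to unusable doses will move to the highest usable ones. Controls will contain the highest solvent level, and concentrations will be reported as nominal.

Parallel comparison. Cultured larvae will be assayed concurrently in the same medium, with length and moulting recorded for both sources. Evidence for the shift is limited and may not transfer between drugs, so it will be measured for each compound without a common correction factor.

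Estimation. Day-six percentage immotile at concentration C will be fitted as bottom + (top − bottom) × C/(IC50 + C). An estimate will be accepted only if observations straddle 50%, and marked approximate if there is no upper plateau. Where responses stay below 50%, the IC50 will be listed as above the highest usable dose.

Selection. Ranking will use the mouse-reared values. Close estimates will be treated as ties, and compounds with only lower bounds will not be ordered against one another. A high IC50 alone will not exclude a candidate, since moxidectin works in animals despite paralysing these larvae poorly. Unresolved choices will be settled by repeat assays and by exposure and tolerability data.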